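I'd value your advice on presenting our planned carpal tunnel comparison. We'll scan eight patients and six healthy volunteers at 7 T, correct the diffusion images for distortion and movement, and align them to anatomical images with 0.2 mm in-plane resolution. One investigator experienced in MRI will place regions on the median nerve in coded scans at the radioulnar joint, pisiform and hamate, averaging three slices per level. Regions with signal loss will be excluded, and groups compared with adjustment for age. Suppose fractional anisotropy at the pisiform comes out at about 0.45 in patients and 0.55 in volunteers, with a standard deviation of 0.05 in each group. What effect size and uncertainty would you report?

Each FA value is an average over the voxels your investigator selects, so including the nerve's edge can shift it. Could the difference depend on who draws the regions? The median nerve is several millimetres across and well defined at 0.2 mm, and the diffusion images are corrected and aligned. One reader working on coded scans applies the same habits to both groups, and random placement error is already included in your standard deviations. Another reader might move both means slightly, but is very unlikely to erase a gap of 0.10.

The standard error is 0.05 × √(1/8 + 1/6), or 0.027, with 12 degrees of freedom. I would report FA as 0.10 lower in patients (95% confidence interval 0.04 to 0.16, p ≈ 0.003), a reduction of about 18%. Cohen's d is 2.0, or Hedges' g about 1.9 after small-sample correction, with an interval of roughly 0.6 to 3.1.

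These figures are unadjusted and assume all 14 participants contribute, so lead with your model's age-adjusted difference and interval. It is a large effect whose exact size remains imprecise.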